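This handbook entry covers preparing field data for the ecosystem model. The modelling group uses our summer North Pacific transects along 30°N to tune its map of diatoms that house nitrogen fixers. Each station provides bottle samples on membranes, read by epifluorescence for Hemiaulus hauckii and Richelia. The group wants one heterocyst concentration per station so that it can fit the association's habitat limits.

1. Flag filter-only zeros as unresolved. Red-fluorescing Richelia can be invisible there despite occupying nearly every H. hauckii cell, creating false habitat boundaries.
2. At each station, count live, netted hosts on glass and crush them lightly, because intact cells can hide symbionts.
3. Using optics that pass red emission, score trichomes bearing terminal heterocysts, because colour is unreliable.
4. Submit bottle hosts per litre × fraction positive × mean heterocysts per positive host, since tows provide only ratios. Measure those locally, as populations may differ.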